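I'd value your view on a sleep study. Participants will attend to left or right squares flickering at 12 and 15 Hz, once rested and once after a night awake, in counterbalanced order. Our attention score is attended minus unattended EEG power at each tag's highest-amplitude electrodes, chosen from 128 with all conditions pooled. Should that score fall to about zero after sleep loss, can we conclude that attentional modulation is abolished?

Practice effects would be the standard objection, and counterbalancing answers it.

Consider instead that your score views a widespread signal through a small window at its maximum. From there, an effect that has moved looks just like one that has vanished, and nothing obliges an effect to stay where the signal is largest.

Your window will probably be contralateral to each square, where flicker responses peak. Attention can act there, but it can also act ipsilaterally, perhaps by extending the response, and pooling doesn't protect against that. I don't know whether sleep loss changes the balance, but you could announce abolition while modulation persists across the midline.

Test attended against unattended over the whole scalp in each session, using cluster-based permutation. Let neighbours connect the hemispheres, sum adjacent same-sign t-values passing p < .05, and build the null from the largest absolute sum in each of 1,000 or more sign flips of participants' maps, correcting for your several tests. Then apply that procedure to the rested-minus-deprived difference between attention maps, since even a claim of reduced modulation needs the direct comparison.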